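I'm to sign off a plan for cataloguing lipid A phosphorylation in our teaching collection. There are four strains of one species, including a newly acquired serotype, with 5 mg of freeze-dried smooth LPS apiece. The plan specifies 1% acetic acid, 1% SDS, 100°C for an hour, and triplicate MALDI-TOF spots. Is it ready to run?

I notice that a newcomer inherits everyone else's recipe. Identical handling favours whatever works best near those conditions. Photocatalysts are like that: a solvent chosen to dissolve iridium complexes hastens a rival catalyst's decomposition, so the rival looks worse than it is.

My equivalent of that solvent is the acid step. If the newcomer resists it, I could catalogue only its most easily released lipid A. The spectrum wouldn't warn me, as uncleaved LPS scarcely shows.

So it isn't ready. Strains of one species can differ enough, probably in the core, that one needs quadruple the acid, SDS and time. Mine may not, but I'll test small portions beside a known cleaver and look for ladder loss by silver staining. If a ladder survives, I'll move to 2% of both reagents, then 4%, taking hourly aliquots for four hours. The bulk gets the gentlest treatment that works. If I escalate, I'll also check the spectrum against a separate preparation heated at 100°C in 1 M acetic acid for 1.5 to 4 hours.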